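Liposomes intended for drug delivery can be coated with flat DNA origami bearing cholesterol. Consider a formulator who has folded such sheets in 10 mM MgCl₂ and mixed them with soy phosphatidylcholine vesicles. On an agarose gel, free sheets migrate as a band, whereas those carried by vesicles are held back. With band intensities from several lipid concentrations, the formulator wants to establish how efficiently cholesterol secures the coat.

Exclude magnesium from the origami, vesicles, gel and running buffer, and stabilize the sample with concentrated NaCl. Magnesium links DNA to zwitterionic headgroups, causing adsorption that is easily mistaken for anchoring. Merely supplementing the incubation with NaCl is unreliable, since sodium disperses after loading and magnesium in the tank can renew the adsorption.

Wash the sheets five times on a 100 kDa filter with 400 µL of 50 mM HEPES, 500 mM NaCl, pH 7.6. Incubate a fixed amount for about an hour with 0–500 µM lipid prepared in that buffer. Separate on ice-cooled 1.5% agarose in magnesium-free 0.5× TAE at 65 V for 90 minutes. The bound fraction equals 1 − I/I₀, where I and I₀ are the free-band intensities with and without lipid.

Support for this procedure is qualitative, and laboratories disagree on how well it works. Verify that the sheets remain folded by microscopy and that anchor-free sheets do not shift at the highest lipid concentration. Densely packed origami may tolerate the exchange less well than single-layer sheets.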